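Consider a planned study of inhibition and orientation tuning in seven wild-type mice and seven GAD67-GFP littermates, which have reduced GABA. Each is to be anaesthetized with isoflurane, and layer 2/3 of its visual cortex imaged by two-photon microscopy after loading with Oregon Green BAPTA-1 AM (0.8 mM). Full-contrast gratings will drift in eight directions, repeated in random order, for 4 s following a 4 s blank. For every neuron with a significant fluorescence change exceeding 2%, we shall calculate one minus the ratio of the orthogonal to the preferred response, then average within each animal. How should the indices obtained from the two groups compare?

The index approaches one when a neuron responds only near its preferred orientation and zero when it responds equally to the orthogonal one. Inhibition helps keep weak, non-preferred inputs below spike threshold, so reducing GABA should raise orthogonal responses proportionally more than preferred ones. For illustration, responses of 10% and 3% give 0.70, whereas 12% and 5% give 0.58.

Indicator saturation could produce a change in the same direction by compressing preferred responses in the more active strain. However, moving the index from 0.70 to 0.60 by that route alone would require the preferred response to be compressed by an extra 25% relative to the orthogonal one. Layer 2/3 neurons fire sparsely under isoflurane, and their usual OGB-1 responses, roughly 5–20%, lie well below the dye's ceiling. Occasional bursts may be compressed, but that is unlikely to dominate an animal's mean.

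GFP also shares the dye's green emission and increases resting fluorescence in the mutants' interneurons. This scales preferred and orthogonal ΔF/F equally, so it cancels within each index, although it can push some broadly tuned interneurons below the 2% cutoff. If interneurons make up roughly 15% of cells and have indices 0.3 lower than the rest, losing half would raise the mutant mean by only about 0.02. That would slightly soften a reduction and could not create one. Background from surrounding neuropil will tend to lower indices in both groups, so they should be read as measures of calcium tuning rather than exact spike tuning.

The GAD67-GFP mice should therefore have modestly lower mean orientation indices than their wild-type littermates, mainly because their orthogonal responses are relatively larger. Both groups should retain clearly tuned neurons, and the values from individual animals may overlap, since the GABA deficit is only partial.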